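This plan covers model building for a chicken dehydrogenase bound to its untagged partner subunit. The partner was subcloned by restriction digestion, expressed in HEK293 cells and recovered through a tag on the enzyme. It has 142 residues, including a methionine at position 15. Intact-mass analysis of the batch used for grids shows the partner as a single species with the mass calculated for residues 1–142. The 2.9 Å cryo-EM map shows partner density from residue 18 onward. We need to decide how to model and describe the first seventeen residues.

We will treat residues 1–17 as present but unresolved. Missing density calls for more caution when an untagged subunit may have begun at an early internal methionine, as can happen when cloning leaves extra bases before its start codon. The shortened protein can copurify and give an excellent map while lacking a regulatory segment. That possibility would ordinarily justify recloning and comparison with a deliberate deletion.

Here, however, the imaged batch contains one partner species of full-length mass. Starting at residue 15 would have removed about 14 × 0.11, or 1.5 kDa, which intact-mass analysis readily detects. No new constructs are needed.

We will build from residue 18, refine against the map, and check geometry and map-to-model agreement as usual. We will inspect unsharpened and low-pass-filtered maps for weak terminal density, adding coordinates only where they are supported. The deposited sample sequence will include all 142 residues, with the first seventeen listed as unmodeled. The report will describe that segment as probably mobile under these conditions and cite the measured mass as evidence of its presence.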